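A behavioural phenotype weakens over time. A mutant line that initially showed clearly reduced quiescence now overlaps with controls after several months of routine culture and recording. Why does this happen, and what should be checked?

The likeliest cause is genetic change in the stock, since routine passaging selects for healthier animals, including stray wild types and suppressors. Thaw an early stock and record it beside the current one and controls after three well-fed generations.

- If only the thawed mutant shows the phenotype, genotype individuals from the current line. Wild-type alleles indicate contamination or segregation, while a homozygous mutation suggests a modifier. Replace the stock, or outcross if nothing was frozen.
- If neither shows it, check temperature, food, lighting and staging, and reanalyse an old movie to detect changed scoring.
- If absolute values show that the controls have fallen, thaw fresh wild type too.

To prevent a recurrence, restart working stocks from frozen every two or three months.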